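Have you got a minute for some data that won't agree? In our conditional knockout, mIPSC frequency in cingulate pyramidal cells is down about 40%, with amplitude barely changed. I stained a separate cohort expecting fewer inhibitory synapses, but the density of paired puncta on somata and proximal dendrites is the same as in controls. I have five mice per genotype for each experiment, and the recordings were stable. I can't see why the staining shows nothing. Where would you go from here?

My best bet is that the synapses are still there but release less often. Puncta tell you that the proteins are in place, so both results could be right. I'd consider these explanations, in order:

- Release probability is lower, or some terminals have gone silent. Lower probability should raise the paired-pulse ratio and slow depression during trains, whereas fully silent terminals can leave both unchanged.
- You've lost synapses that the stain didn't resolve. A loss from one interneuron class can be diluted in a general marker, and inputs beyond your sampled dendrites also contribute minis. Try synaptotagmin-2 for PV terminals and CB1 for CCK terminals, and sample farther out. If you paired with gephyrin, you could also miss a loss of somatic synapses that have too little of it to detect. This may not hold in cingulate, so check by recounting boutons against a GABA-A receptor stain.
- Some synapses have lost their receptors, or their events have slipped below detection, which can leave the measured amplitude almost unchanged. Stain for the GABA-A receptor gamma2 subunit, especially if your knockout is postsynaptic.
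- The puncta count is insensitive. Rotate one channel by 90 degrees to estimate chance pairing, and check whether the confidence interval across mice actually excludes a 40% loss.

Start with the recordings you already have. Compare noise and amplitude distributions, then split events by rise time. A selective loss of slow events points toward dendritic inputs, while a loss of fast ones points toward the perisomatic region.

The next experiment I'd do is evoked IPSCs with glutamate receptors blocked, using paired pulses 50 to 100 ms apart and a short 20 Hz train. A raised ratio with smaller, more variable responses would support reduced release probability. If the ratio is normal, puff 500 mM sucrose in TTX, since a smaller response suggests fewer releasable vesicles or functional synapses. If both are normal, the defect may be specific to spontaneous release.

Put biocytin in the pipette so you can count puncta on the cells you recorded. If things remain ambiguous, paired interneuron to pyramidal cell recordings are the best fallback, followed by EM for docked vesicles.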